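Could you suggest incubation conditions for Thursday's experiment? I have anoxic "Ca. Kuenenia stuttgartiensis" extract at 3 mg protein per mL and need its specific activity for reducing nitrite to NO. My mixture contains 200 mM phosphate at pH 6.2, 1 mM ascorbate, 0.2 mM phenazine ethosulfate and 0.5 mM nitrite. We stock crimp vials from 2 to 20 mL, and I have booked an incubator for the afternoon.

Dilute the extract a hundredfold into the reaction, seal 0.3 mL anoxically in your 20 mL vials, and switch off any shaking. Extra headspace boosts activity, probably through NO removal, whereas shaking appears to reduce it despite improving gas exchange. That rests on little evidence, but I would shake only after seeing a benefit in side-by-side replicates, each with enzyme-free blanks.

Leave everything dark at 30 °C and measure nitrite at intervals for three hours. Divide the linear, blank-corrected loss in µM/s by 0.03 mg/mL to get nkat/mg.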